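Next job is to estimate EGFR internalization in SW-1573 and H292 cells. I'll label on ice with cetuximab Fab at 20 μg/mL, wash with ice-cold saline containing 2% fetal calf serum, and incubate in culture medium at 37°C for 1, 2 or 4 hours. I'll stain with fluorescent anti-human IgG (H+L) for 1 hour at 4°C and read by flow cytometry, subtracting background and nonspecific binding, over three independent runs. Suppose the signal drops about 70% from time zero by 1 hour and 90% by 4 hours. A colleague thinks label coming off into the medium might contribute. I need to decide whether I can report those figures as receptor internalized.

Taken at face value, 70% of the receptor has internalized by 1 hour and 90% by 4 hours. However, the secondary only detects Fab remaining on the surface, so dissociation looks identical to uptake. A monovalent Fab lacks the avidity of IgG, and at nanomolar affinity it can detach over minutes to tens of minutes at 37°C, with little rebinding in Fab-free medium. My drop implies a half-life of roughly 35 minutes, so dissociation could explain most of it.

My colleague is right, and I can report these figures only as loss of surface-bound Fab. To measure uptake, I'll use directly labelled Fab and quantify fluorescence that survives acid stripping or surface quenching.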